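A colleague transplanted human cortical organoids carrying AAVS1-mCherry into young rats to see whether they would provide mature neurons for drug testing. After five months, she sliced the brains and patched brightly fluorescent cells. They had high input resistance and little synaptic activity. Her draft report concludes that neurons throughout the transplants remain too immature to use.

Her conclusion is supported only for bright cells. AAVS1 does not guarantee lasting expression through neuronal differentiation, and she may have passed over mature, connected neurons that lost mCherry. How often this happens is poorly established. She should select STEM121-positive, NeuN-positive cells with mCherry concealed, then measure what fraction would have been visible at her rig from native fluorescence. If nearly all would, her sampling holds. Otherwise, she should record dim and dark cells, confirming their human neuronal identity through dye fills and staining, before rejecting the model.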